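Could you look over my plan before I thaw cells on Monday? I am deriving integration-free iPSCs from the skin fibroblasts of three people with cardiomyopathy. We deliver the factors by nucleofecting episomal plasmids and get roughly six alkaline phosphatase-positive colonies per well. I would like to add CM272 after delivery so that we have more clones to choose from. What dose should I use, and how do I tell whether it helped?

Each colony you count comes from a cell that made the reprogramming factors for long enough, and whose chromatin let them act. CM272 helps with the chromatin. It can become a liability when the factors come from a replicating RNA vector such as Sendai, where adding it after transduction can eliminate colonies, probably by inducing interferon response genes. Your factors come from episomal DNA, which needs no RNA replication and benefits from the drug, so go ahead.

1. Try 200 nM for 48 hours on spare cells from each donor. Adjust until H3K9me2 falls relative to total H3 while proliferation holds. Raise the dose cautiously, because a little more can slow growth considerably.
2. Nucleofect as usual, then split each donor's cells between drug and vehicle, recording the number seeded.
3. Treat for 48 hours and continue your normal feeding schedule.
4. Near day 30, divide positive colonies by cells seeded and compare the arms within each donor.

Keep your usual picking dates, since colonies should be more numerous but no earlier.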